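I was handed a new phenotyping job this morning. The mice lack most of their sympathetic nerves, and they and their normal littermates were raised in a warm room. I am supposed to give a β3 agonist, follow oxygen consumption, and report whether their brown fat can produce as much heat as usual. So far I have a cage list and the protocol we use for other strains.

Whole-body oxygen uptake depends on the heart and lungs as well as fat. If I use the usual pentobarbital, these mice could look badly deficient with perfectly good tissue, probably because they cannot counter cardiopulmonary depression. Dosing everyone equally won't fix that.

So I'll keep them conscious at 33 °C, allow 90 minutes of acclimation, and inject saline to see what handling does. Once they settle, I'll give CL-316,243 at 1 mg/kg subcutaneously and measure the sustained increase over baseline. The evidence here is thin, and I'll check any remaining shortfall by measuring respiration in freshly digested brown fat.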